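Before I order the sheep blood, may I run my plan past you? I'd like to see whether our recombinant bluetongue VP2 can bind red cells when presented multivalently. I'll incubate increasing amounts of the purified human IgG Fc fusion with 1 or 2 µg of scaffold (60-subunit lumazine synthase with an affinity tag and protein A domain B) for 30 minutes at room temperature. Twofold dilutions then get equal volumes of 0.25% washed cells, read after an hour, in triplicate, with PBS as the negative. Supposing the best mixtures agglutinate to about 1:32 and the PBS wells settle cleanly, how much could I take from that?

Let's start with what the well reports: something stops the cells settling into a button. Clean PBS wells show that the cells don't do this spontaneously, but they don't identify the component responsible.

So we imagine that VP2 binds nothing. Could the scaffold bridge cells? Sixty copies would amplify weak stickiness, but lumazine synthase is not a recognised lectin, protein A binds sheep IgG poorly, and washed cells carry little antibody. Human Fc has no obvious partner on them either. An effect persisting through five doublings seems unlikely, whereas VP2 is the virus's known haemagglutinin.

Our titration also helps. With scaffold fixed, a titre that climbs as we add fusion argues against the scaffold acting alone. Agglutination that is strongest with the least fusion would point the other way.

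We could reasonably take 1:32, rising with fusion dose, as evidence that the assembled particles bind sheep red cells, most likely through VP2. Order the blood, and add scaffold alone and scaffold carrying an irrelevant human Fc to make that attribution firm. We expect both to settle. We also need fusion alone at matched concentrations before claiming that multivalency is required. The titre does not establish affinity or sialic acid dependence.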